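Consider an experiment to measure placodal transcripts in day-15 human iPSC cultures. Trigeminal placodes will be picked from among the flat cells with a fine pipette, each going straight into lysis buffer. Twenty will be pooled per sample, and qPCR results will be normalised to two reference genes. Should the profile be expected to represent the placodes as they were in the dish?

Separating developing cells from their surroundings can change their identity by withdrawing local signals. Placodes cultured alone lose CGRP, probably because the flat cells sustain peptidergic fate. This is why cultures intended for CGRP release are dissociated whole with Accutase and seeded at 200,000 cells/cm² on Matrigel with forskolin.

A change of fate, however, requires living cells and time to develop in isolation. These placodes keep their neighbours until collection and are then lysed at once. The profile should therefore reflect their day-15 state. Picking is the appropriate way to sample them, and the experiment can proceed unchanged.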